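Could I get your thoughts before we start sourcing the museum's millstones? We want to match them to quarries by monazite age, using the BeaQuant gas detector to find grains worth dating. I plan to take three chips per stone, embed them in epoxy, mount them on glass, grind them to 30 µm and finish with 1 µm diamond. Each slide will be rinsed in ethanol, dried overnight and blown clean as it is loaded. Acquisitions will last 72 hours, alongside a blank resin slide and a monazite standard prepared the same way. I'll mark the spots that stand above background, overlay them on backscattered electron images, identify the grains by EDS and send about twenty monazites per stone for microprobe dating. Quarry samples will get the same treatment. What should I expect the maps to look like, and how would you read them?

Expect mostly dark maps, with scattered single counts and some small clusters. Monazite with around 5% thorium and a little uranium emits roughly 1,500 alpha particles per gram per second, daughters included. A grain 50 µm across in your section weighs about 0.4 µg, so it produces some 150 alphas in 72 hours, of which perhaps twenty escape into the gas. A 100 µm grain would give nearer eighty and a 20 µm grain only about three. Composition and detection efficiency could shift these figures severalfold.

Those small numbers should be enough because the background is spread thinly. Even granite, with its activity averaged over the surface, would give only a few alphas per square millimetre during the run, so ten within a couple of tenths of a millimetre are convincing. Potassium feldspar may add a diffuse haze if you record betas, but should not make tight spots. Radon daughters picked up during drying are dispersed and mostly decay within hours, while your cleaning and resin blank cover contamination from preparation.

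Brightness alone won't identify a mineral. Ordinary zircon is perhaps thirty times less active than monazite, yet a large, uranium-rich zircon can outshine a small monazite, and the strongest spots may be thorite or uraninite. Clusters will also look wider than their grains because the particles leave at all angles. Your overlay and EDS resolve both ambiguities. You risk missing tiny or thorium-poor monazites, but the quarry samples pass through the same selection, so the comparison should remain fair.

Go ahead as planned. Read each compact cluster as a place to look, judging it against the surrounding rock and the blank, and let EDS decide what goes to the microprobe. If a stone's map is quiet while the standard shows clearly, take it to mean that those sections expose few large, thorium-rich grains, though finer monazite may still be present.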